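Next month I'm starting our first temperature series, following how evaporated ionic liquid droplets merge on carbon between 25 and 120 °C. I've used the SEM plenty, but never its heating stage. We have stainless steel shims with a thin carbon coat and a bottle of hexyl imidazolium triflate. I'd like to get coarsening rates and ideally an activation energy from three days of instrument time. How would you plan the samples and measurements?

I'd use a fresh sample for each isothermal run. Coat ten shims together, nominally 50 nm, and store them dry.

- On day one, check shim temperature with a thermocouple, practise handling drift, and find the range giving measurable merging. Start around 2 to 5 kV at low current.
- On day two, try 60, 80, 100 and 120 °C for 90 minutes each, imaging a few hundred droplets at roughly doubling intervals. Leave a 25 °C control overnight.
- On day three, repeat runs in shuffled order.

The beam can solidify droplets, so compare tracked fields with previously unexposed ones. Check total droplet volume for evaporation at 120 °C.

Ionic liquids can lift thin evaporated carbon, though that's uncertain on steel. Inspect between droplets at 50,000× before and after heating, excluding exposed metal and coating edges.

Fit number density against time, then make an Arrhenius plot for an apparent activation energy, provided the curves share one shape. If little merges, deposit more liquid, but recheck the carbon, since higher doses risk lifting it.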